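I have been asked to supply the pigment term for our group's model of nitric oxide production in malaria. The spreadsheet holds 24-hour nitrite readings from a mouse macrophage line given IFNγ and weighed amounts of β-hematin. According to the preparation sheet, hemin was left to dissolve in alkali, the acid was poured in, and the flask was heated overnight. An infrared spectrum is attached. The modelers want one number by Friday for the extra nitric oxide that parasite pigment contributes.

Any number I fit will describe this particular powder. Unstirred dissolution and quick acidification favor clumps of crystallites around 0.1 µm, whereas parasites make crystals of 0.5–1 µm. The infrared spectrum would pass either.

That matters for an additive term. At 50 µg/ml, I should expect nanocrystals to roughly triple the IFNγ response and parasite-sized crystals to double it, so the increment could differ twofold. Surface area is the likely, unproven explanation, but I cannot divide by a size ratio, because the response changes far less than tenfold.

I need new material and new readings.

1. I will gently stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes, then keep stirring while dripping in propionic acid over 20 minutes to about pH 4.
2. The flask will stand unstirred at 70°C for 18 hours.
3. I will give the solid three 3-hour washes in 0.1 M sodium bicarbonate, alternating with water, then three methanol and water cycles, and vacuum-dry it over phosphorus pentoxide.
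4. I will require uniform 0.8–1.0 µm crystals by scanning electron microscopy and Cu Kα (031) and (131) peaks about 0.3° wide at half maximum, allowing for instrument broadening. Widths near 0.8° mean starting again.
5. I will run both batches at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ, and divide 24-hour nitrite with crystals plus IFNγ by that with IFNγ alone. That ratio minus one gives the relative increment. Crystals alone should add nothing.

Even then, I cannot call the old number an overestimate of natural pigment, which carries lipids and can outperform acid-precipitated material. The evidence there is thin and lacks crystal sizes, so I need natural pigment alongside at equal heme doses. On Friday I will report the term as provisional, with its direction of error unknown.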